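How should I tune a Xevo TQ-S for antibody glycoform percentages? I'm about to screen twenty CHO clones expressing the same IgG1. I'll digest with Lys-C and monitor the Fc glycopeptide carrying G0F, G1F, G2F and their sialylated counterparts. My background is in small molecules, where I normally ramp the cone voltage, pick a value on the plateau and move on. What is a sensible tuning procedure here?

Each glycoform's signal comes from molecules that left the column in that form, plus any larger ones that lost sugars in the source. Such losses inflate small glycoforms at the expense of large ones, especially sialylated ones. For your analyte and instrument, they hardly change as cone voltage and source offset are tuned for sensitivity, so a plateau can hide them.

Measure the loss itself. Use a pure sialylated standard, or a gradient that resolves the native smaller form. At the parent's retention time, record its area P and the area D of the form missing one sialic acid. Follow F = D/(D + P), and inspect the other smaller glycoforms there too.

Then turn down desolvation temperature, desolvation gas and capillary voltage together while watching P. The first two matter most. With the 4+ ion, 0.02% TFA and 0.15 mL/min, expect 350–450 °C, 400 L/h and 3 kV to give negligible fragmentation without costing m/z 138 sensitivity. Under other LC conditions, first lower each group of settings separately to see which reduces F. If cone and offset leave it unchanged, set them for maximum signal.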